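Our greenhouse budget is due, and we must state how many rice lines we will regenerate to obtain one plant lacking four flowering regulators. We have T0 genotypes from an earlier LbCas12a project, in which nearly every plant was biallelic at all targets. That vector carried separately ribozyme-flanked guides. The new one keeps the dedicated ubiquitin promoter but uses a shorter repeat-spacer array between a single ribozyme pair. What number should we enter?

Each independent line is fully biallelic with probability f, so n lines all fail with probability (1-f)^n. For 95% success, n must reach ln(0.05)/ln(1-f).

However, f depends on the complete architecture. Despite Cas12a's self-processing, your shortened array may fully edit only a minority. An illustrative drop from 0.9 to 0.1 raises n from two to 29. Restore hammerhead and HDV ribozymes around every crRNA, keeping the dedicated promoter, since both matter. Experience varies between laboratories, so measure f in at least 30 lines before trimming the budget.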